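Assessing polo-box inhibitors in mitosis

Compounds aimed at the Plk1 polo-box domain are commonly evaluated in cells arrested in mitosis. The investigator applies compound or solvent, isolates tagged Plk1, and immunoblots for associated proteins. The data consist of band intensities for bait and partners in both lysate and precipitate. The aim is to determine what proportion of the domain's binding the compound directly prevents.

Use phosphorylated PBIP1/CENP-U as the reporter, and include a compound-resistant bait in the experiment. Plk1 generates its own binding site on PBIP1. Partners primed by Cdk1, such as BubR1, seem more independent, but positive feedback links the two kinases. This probably explains why such partners can shed between a third and over half of their recovery with no competition at all, even when nocodazole and okadaic acid are present.

Choose a gel and antibody that reveal the upper, phosphorylated PBIP1 species. After background subtraction, compute F = (phospho-PBIP1/bait with compound)/(phospho-PBIP1/bait with solvent). The apparent block equals 1 − F.

Build the control by altering a residue that contacts the compound, then show in vitro that phosphopeptide binding survives and resists inhibition. Partners leaving this bait reveal indirect or off-target effects, which a binding-dead mutant could never show. The control cannot exclude weakened self-priming in wild-type cells, so lower the dose if their lysates lose the upper species.

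The evidence is slim and laboratories disagree. Test each new system by looking for reduced F with normal bait and F near 1 with resistant bait.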